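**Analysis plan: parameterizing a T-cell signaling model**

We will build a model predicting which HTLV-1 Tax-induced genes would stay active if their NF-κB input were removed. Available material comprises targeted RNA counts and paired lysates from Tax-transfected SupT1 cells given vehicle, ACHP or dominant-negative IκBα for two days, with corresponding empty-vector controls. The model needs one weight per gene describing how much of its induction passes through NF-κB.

Blocking NF-κB in T cells can shorten the life of Tax protein while barely altering its transcript. Weights taken directly from lost induction could therefore be inflated under both treatments, biasing the predictions. This effect has not been seen consistently across laboratories, so we will first test for it.

Tax will be quantified in every paired lysate by linear-range immunoblot. If it is unchanged, vehicle samples will supply the expected induction.

Otherwise, the primary comparison will be made at equal Tax protein. We will transfect uninhibited cells with decreasing Tax plasmid at fixed total DNA and fit each gene's fold change against measured protein. For each blocked sample, that curve gives the expected fold change, E. With observed fold change O, retention is R = (O − 1) / (E − 1). We will avoid dividing expression by Tax abundance because responses may be nonlinear.

The provisional NF-κB weight will be 1 − R. Genes with E near one will be marked unresolved. A short inhibitor time course will check whether highly weighted genes lose nascent RNA before Tax declines.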